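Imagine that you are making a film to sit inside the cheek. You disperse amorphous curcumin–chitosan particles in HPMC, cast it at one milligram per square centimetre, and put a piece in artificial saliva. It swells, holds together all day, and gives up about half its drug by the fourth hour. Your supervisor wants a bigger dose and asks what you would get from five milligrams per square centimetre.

Some of you will reach for Higuchi and say a bit over twice the mass. The cautious ones will say at least the same mass, which is ten percent of the new load. Both answers can be too high. You should plan for a few percent, meaning that you put more in and get less out.

Why? Water enters, the particles dissolve quickly, and the drug is still surrounded by gel. It probably becomes so supersaturated that it precipitates right there, despite HPMC's reputation for inhibiting crystallization. That explanation is inferred from limited evidence, so assay your spent film and look at it by X-ray diffraction.

What do you do, then? Cast the strong film at the outset and run it beside the weak one, in enough medium to dissolve the whole dose. Plot milligrams per area as well as percent, and time the disintegration. If the milligrams fall, change to a matrix that comes apart sooner. Hydroxypropyl starch can get most of the drug out. Don't spend your month on plasticizers, or on additives that flattered the weak film.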